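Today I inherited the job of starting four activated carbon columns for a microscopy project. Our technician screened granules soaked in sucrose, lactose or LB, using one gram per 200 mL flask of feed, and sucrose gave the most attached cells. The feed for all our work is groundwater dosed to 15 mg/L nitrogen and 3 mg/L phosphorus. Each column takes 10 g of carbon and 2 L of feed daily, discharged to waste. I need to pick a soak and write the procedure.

My one question is whether the flask ranking will carry over. It can fail when a closed flask runs out of nitrogen or phosphorus, which favours LB because it contains both, while a column receives enough over time to support growth on sugar. Our feed is dosed with minerals, though. Each flask held 3 mg nitrogen and 0.6 mg phosphorus per gram, comfortably above the roughly 1.2 and 0.26 mg needed for 10 mg of substrate carbon. The screen was fair to the sugars, so I will take its winner and proceed.

1. I will confirm the column supply as concentration × flow × time ÷ dry mass. Eight days provides 24 mg nitrogen and 4.8 mg phosphorus per gram, so the planned flow is ample.

2. For each column, I will shake 10 g of dry carbon in 500 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature.

3. I will measure dissolved organic carbon before and after soaking. The decrease × volume ÷ dry mass should come to about 10 mg carbon per gram.

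4. I will rinse briefly, pack the granules and start the feed, which also supplies the bacteria. An extra column of unloaded carbon will run alongside.

5. I will collect material around day eight. That timing is approximate and comes from experience with one groundwater, so I will also sample a few days either side.

6. I will sonicate the granules, count released cells by flow cytometry and express the counts per dry gram. One sonication may release less than half, so loaded and unloaded samples must get identical treatment.

The microscopists should expect a young biofilm with low diversity, generally sparser than that of a mature filter. They should also book promptly, since after about two months it will probably resemble the control.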